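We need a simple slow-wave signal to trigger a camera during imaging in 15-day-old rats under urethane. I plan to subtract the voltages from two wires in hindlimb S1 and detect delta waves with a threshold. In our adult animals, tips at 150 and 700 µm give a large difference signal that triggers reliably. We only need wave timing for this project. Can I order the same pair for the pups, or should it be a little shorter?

Order a longer pair, provisionally reaching about 200 and 1,550 µm below the pia. Subtraction gives a large signal when the tips see opposite polarities. Your adult pair straddles a reversal near 400 µm, with the strongest negativity below it in layer V. At P14–16, the reversal is gradual and lies around 750–900 µm, in layers IV–V, while negativity is greatest in layer VI. Both existing tips would probably see positive waves, which partly cancel. Shortening will not help, because the layers already have near-adult thickness and the shift comes from immature middle-layer synaptic currents.

My suggested depths are anatomical estimates, and the juvenile evidence is sparse, so check before ordering in bulk. Profile several pups using a linear probe against a neck wire. At each depth from the pia, calculate mean squared voltage at 0.5–3 Hz. Find the trough, confirm that polarity differs across it, and note its median depth and spread. Keep both tips well outside that zone. Finally, set the trigger threshold from pup recordings, since their signals are much weaker.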